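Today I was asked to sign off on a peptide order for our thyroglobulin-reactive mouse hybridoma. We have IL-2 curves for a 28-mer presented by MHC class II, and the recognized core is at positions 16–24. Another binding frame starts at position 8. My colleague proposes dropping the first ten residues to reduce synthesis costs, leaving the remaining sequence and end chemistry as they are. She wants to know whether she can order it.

I'll count what remains ahead of the core. The new peptide begins at 11, and P1 is 16, so it keeps five native residues on that side, out to P-5.

I would hesitate if the cut left only one or two. Residues at P-3 and P-4 can contribute substantially to class II stimulation, and sacrificing them to eliminate a neighboring register can be a poor trade. Here those residues are positions 13 and 12, and both stay. The other frame loses its P1 at position 8 anyway, so I have no conflict to resolve. The core and the C-terminal end are untouched too.

I'll approve 11–28 as proposed. I see no reason to lengthen it or to commission a panel of flank variants.

When it arrives, we'll do the ordinary check for a replacement reagent. We'll dilute old and new peptides side by side at matched molar concentrations, then fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). If the midpoint and plateau agree on repeat runs, she can switch to the cheaper one.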